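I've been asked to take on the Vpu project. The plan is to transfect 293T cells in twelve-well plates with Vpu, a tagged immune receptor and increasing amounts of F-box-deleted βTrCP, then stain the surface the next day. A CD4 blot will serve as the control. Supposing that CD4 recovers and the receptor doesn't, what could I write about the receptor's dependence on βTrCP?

I'd be arguing from something not happening, and borrowing my confidence in the tool from a neighbouring assay. Yet a broken copy of a protein can obstruct one outcome while another carries on. The CD4 blot would tell me about total CD4 and no more. Writing "βTrCP-independent" might invent a second pathway where none exists.

With Vpu in 293-derived cells, the construct can rescue one target yet miss another dependent one in a functional assay at each dose tried, and my staining might be misled likewise. Perhaps it permits lysosomal routing, or perhaps its side effects distort the assay. Neither is established. All I could write is "inconclusive".

To say more, I need both paralogs knocked out, with every allele sequenced and mixed PCR products subcloned. Then I'll restore them individually. Vpu depends chiefly on βTrCP2 for CD4 and tetherin degradation, so that line is essential, and I can't predict the βTrCP1 line. I'll look for the staining ratio, without Vpu over with Vpu, to drop toward one and then recover.

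I'll also put the serine mutant that can't bind βTrCP beside wild type everywhere. They should converge in the knockout. If they don't, the mutant's AP-1/AP-2 binding may be at fault, and I'll test whether linking it directly to clathrin closes the gap.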